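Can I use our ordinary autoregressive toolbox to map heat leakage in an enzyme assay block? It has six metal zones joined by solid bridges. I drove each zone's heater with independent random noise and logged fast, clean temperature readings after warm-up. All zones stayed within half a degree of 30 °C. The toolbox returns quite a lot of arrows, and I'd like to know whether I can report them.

Yes, provided they pass the normal significance test.

A crowded map is worrying when some couplings may be nonlinear. Linear measures can then produce false arrows all over the network, even after surrogate testing, and you would want a mutual information method for comparison. Your zones, however, exchange heat through solids over a span of one degree at most. Heat flow there is proportional to temperature difference, so you have a linear system driven by noise. Conduction also runs both ways, so expect two arrows per bridge.

Go ahead with partial directed coherence. Select the model order with the Bayesian information criterion, and use the fitted matrices A_m and sampling rate fs to build A(f) = I − Σ_m A_m exp(−2πifm/fs). The influence of zone j on zone i is |A_ij(f)|²/Σ_k|A_kj(f)|². Report the arrows that are significant against 100 or more phase-randomised datasets.

People's success with these tools varies, so feed yours a simulated block with known bridges and confirm that false arrows turn up no more often than your threshold allows.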